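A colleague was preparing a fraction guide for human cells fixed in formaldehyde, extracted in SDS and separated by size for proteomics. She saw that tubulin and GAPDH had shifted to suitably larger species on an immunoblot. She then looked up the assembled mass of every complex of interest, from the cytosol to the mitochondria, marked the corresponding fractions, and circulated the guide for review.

The guide needs revision because her blot validates only the cytosol. SDS frees unlinked subunits, and even heavy fixation can leave complexes in or facing the mitochondrial matrix unpreserved. She should move the 28S mitoribosomal proteins and most Complex I proteins to their monomer fractions. Other matrix entries should be marked uncertain, as evidence there is sparse. Before using assembled masses, she should blot a known complex from each compartment for crosslinked species. Wherever a complex runs as monomers but holds together in a native separation, she should use the native data.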